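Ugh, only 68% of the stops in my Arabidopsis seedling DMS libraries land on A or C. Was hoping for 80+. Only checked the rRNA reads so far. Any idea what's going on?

My best bet is background from the rRNA itself. Much of it is protected inside ribosomes, while natural modifications, stable structure and nicks give strong stops without DMS. Recalculate on mRNA reads, and subtract an untreated library if you have one. Also confirm you're scoring the base immediately 5′ of where the read starts on the RNA, allowing for untemplated additions.

If mRNA is also low and resembles the untreated sample, suspect weak modification. Use fresh DMS, submerge the seedlings fully, try brief vacuum infiltration, and titrate around 0.5 to 2% by primer extension. If the RNA looks degraded, shorten the treatment and freeze promptly after quenching.

If the corrected A and C signal favors exposed 18S loops and replicates agree, the libraries are probably usable. A few reproducible U stops that survive subtraction may be pseudouridines reacting with DMS. That link is uncertain, so check them against known rRNA pseudouridine sites before calling them noise.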